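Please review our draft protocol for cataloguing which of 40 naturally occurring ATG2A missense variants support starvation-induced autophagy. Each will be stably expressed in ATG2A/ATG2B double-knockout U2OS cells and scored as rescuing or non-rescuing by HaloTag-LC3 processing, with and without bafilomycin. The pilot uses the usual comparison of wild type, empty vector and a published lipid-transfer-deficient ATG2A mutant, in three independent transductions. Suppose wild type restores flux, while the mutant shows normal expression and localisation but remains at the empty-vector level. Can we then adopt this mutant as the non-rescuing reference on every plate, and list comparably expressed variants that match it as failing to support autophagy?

A non-rescuing reference has to mark the signal obtained without functional ATG2, so the first concern is residual activity. An overexpressed lipid-transfer mutant could compensate for slow transfer through sheer abundance. An autophagosome needs millions of lipids delivered within roughly ten minutes, and a severalfold excess of protein might offset a severalfold defect. However, your pilot tests this directly. If the mutant stays at the empty-vector level in three independent transductions, any remaining activity is too small to shift the reference appreciably.

The mutant is also unlikely to push the baseline artificially low. With both paralogues deleted, there is no endogenous ATG2 for it to inhibit, and agreement with empty vector shows that it adds no measurable suppression. Normal expression and localisation exclude a simple failure to produce or target it.

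The assay window should be adequate for a binary call. Ligand-bound Halo resists lysosomal degradation and accumulates over hours of starvation, spanning many rounds of autophagosome formation. Wild-type processing is typically tens of percent of the labelled reporter, against a few percent or less in cells lacking core autophagy machinery. Expressing the result as a processed fraction largely cancels differences in reporter amount, and bafilomycin establishes that the processing is lysosomal. A variant retaining a few percent of wild-type flux could be indistinguishable from baseline, but it would still reasonably count as non-rescuing.

Overexpression could let a mildly impaired variant pass as rescuing, but that does not weaken a failure observed at comparable expression. Nor must a variant share the mutant's molecular defect, since you are cataloguing whether it supports autophagy without assigning a mechanism.

Given that pilot result, I see little risk of misclassification from this reference. Go ahead and use the mutant on every plate, and list comparably expressed variants that match it as failing to support starvation-induced autophagy in these cells.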